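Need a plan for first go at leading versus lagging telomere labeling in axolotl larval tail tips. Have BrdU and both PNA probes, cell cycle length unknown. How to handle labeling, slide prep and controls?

Use CO-FISH, piloting the timing to catch exactly one labeled S phase. Bathe larvae with regenerating tails in 100 µM BrdU for 24, 48 or 72 hours in darkness, adding 0.05% colchicine for the last six.

Swell tips in water for 20 minutes, fix in 13% acetic acid/4% formaldehyde for 4 to 5 minutes, squash and freeze off the coverslip. The usual 45% acid can break DNA and give signal without BrdU. This is a fly testis recipe, so check that your tissue spreads. Treat with RNase, stain with Hoechst 33258 (0.5 µg/mL, 15 minutes), expose to 365 nm UV (30 minutes) and digest with exonuclease III (3 U/µL, 10 minutes). Hybridize the probes sequentially without denaturing. The G-rich probe marks leading telomeres, and the C-rich marks lagging.

Undenatured no-BrdU controls should be nearly blank (if not, try less acid), while denatured, undigested slides should show both colors on both sisters. Pick the shortest labeling that gives one color per sister at each end.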